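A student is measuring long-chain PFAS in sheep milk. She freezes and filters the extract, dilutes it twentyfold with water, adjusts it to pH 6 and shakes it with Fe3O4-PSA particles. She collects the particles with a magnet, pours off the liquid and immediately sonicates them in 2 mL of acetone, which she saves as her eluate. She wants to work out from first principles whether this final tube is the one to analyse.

Start with conservation of mass: amount eluted = amount bound − amount washed away − amount left on the particles. Organic solvent alone releases long-chain PFAS from these particles. When an acetone wash precedes a basic elution, the wash term therefore probably takes most of the total, and the last tube reads falsely low. Her procedure has no wash, so that term is zero. Acetone also leaves little behind, which makes the amount eluted close to the amount bound. She should analyse her final tube as planned, using fluoropolymer-free vials.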